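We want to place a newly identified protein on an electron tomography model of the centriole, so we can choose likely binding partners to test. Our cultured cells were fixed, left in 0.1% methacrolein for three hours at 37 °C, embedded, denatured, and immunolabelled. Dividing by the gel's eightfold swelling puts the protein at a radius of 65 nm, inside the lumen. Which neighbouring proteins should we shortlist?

Hold the shortlist, because your protein may belong at the microtubule wall. Hours of methacrolein leave centrioles expanded only about fivefold, which would put your radius nearer 100 nm. That estimate is too rough for mapping. Prepare new cells with just 7–10 minutes in 0.1% methacrolein at 37 °C, wash immediately, and co-stain tubulin. Since the timing has only modest support, confirm on about 20 end-on centrioles that expanded tubulin diameter divided by its independently known native diameter equals the gel factor. Then recalculate the radius and pick partners.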